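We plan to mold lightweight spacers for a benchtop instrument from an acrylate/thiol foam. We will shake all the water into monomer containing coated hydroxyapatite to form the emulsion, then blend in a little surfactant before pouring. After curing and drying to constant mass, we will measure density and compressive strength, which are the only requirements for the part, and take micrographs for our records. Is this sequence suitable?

Yes, it is. Your particles establish the emulsion before the surfactant arrives, and it stays stable after that addition.

Timing becomes a concern when this sort of foam must let liquid or cells through. Surfactant added after all the water leaves the pores closed, according to preliminary observations, whereas adding it just before the last portion connects them at moderate particle loads. Experience differs among labs, so anyone who needs open pores should compare early, intermediate and final addition under matched conditions and image the products.

Your spacers, though, are judged solely on density and strength. Neither requires windows between pores, so closed cells in your micrographs would be no reason to reject a batch, whatever caused them. Drying to constant mass is already in your plan, and your density measurement will show whether the parts are light enough. A comparison of addition orders would be optimizing a property you have no use for.

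Finish the emulsion, blend in the surfactant last, and pour. Then cure, dry and accept the spacers on your two measurements.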